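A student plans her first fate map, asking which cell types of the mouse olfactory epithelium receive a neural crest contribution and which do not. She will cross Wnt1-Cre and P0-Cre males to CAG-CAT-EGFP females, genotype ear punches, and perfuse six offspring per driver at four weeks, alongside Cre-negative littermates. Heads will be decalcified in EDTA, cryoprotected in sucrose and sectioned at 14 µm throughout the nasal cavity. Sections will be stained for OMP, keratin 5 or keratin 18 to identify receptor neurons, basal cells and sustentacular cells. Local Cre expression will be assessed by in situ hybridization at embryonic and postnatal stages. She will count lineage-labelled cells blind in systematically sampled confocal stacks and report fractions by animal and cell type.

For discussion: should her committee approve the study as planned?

The student wants to report both presence and absence of a contribution, so I need to consider what could create a green cell and what could hide one.

Fixation can increase autofluorescence, particularly in sustentacular cells, but the Cre-negative littermates will reveal that, along with any reporter leak. Sustentacular cells also wrap neuronal dendrites and engulf debris, so they could appear to own a neighbour's fluorescence. Confocal stacks with keratin 18 should distinguish those profiles from filled cell bodies. EDTA strips calcium from cell junctions as well as bone, but the tissue is already fixed, and near-neutral EDTA generally preserves EGFP. Sucrose gives me little concern for the same reason.

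Either driver could be active outside the neural crest, permanently marking placodal cells. Two drivers and in situ hybridization across development address this reasonably, although very brief expression could escape detection.

That leaves the reporter, which the plan treats as a neutral record of recombination. A cell turns green only if Cre removes the CAT cassette and the CAG promoter remains active in that cell at four weeks. This is a randomly integrated transgene, and its surrounding chromatin can weaken or silence expression in particular cell types. Quiescent basal cells, neurons and sustentacular cells need not express it equally, though reports are mixed on whether this line leaves any of them dark. A crest-derived population could therefore look unlabelled, and both crosses would agree because they share the reporter. Neither Cre-negative animals nor Cre hybridization would expose this, and green ensheathing glia would show only that the reporter works in glia.

I would approve the study with one addition. She should recombine the same reporter in the germline, process four-week-old carriers identically, and measure the green fraction of each cell type. Any type that is not almost completely labelled cannot support a claim of no contribution. I do not know that this reporter is silent anywhere in the epithelium, but I am fairly confident that her negative conclusions risk misleading without that check.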